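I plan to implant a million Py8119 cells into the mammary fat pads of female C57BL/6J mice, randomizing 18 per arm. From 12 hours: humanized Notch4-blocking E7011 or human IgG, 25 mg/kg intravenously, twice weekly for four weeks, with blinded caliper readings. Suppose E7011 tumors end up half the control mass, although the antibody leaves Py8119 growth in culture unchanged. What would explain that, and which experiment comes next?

Let's start with what each assay relies on. A culture growth test suits drugs acting on something the cancer cell needs by itself. Notch4 is prominent in endothelium and is activated by neighboring cells, and our dish has no vessels or immune cells. We can therefore easily get an effect in the mouse and none in culture.

Next, repeated dosing with humanized antibodies is most straightforward in immunodeficient mice, which make little response to foreign protein. Our C57BL/6J mice can respond, so could that reaction halve the tumors? We give the controls human IgG at the same dose and schedule, so E7011 would have to provoke a much stronger, tumor-suppressing reaction than a similarly foreign protein. With comparable isotype and endotoxin levels, that is unlikely. Anti-drug antibodies would more probably speed clearance and shrink our effect.

We also start at 12 hours, before the graft has its own blood supply. Our result therefore covers establishment as well as growth, and doesn't tell us how an established tumor would respond. That limits the claim without undermining the difference.

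Our likeliest explanation is that E7011 acts through host Notch4, most probably on tumor endothelium, altering vascular support and perhaps immune cell recruitment. Next we should repeat the treatment and harvest early, before sizes diverge much, staining for Notch4 and CD31, measuring perfusion with injected lectin, and profiling macrophages and T cells. We should also sort endothelial and tumor cells to see where Notch4 is expressed and where Hey1 and Hes1 respond. If that points to endothelium, the decisive test is E7011 versus IgG in mice with inducible endothelial Notch4 deletion, where we expect deletion to mimic treatment and the antibody to add little.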